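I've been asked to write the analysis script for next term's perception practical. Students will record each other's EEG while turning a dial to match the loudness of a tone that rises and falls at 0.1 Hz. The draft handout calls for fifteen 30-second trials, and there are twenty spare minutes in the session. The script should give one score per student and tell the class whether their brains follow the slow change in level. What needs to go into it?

Continuously rating a tone like this adds weak phase locking at 0.2 and 0.3 Hz and leaves 0.1 Hz much as it was. If my script adds up harmonics in the usual way, students could credit slow tracking with peaks that depend on doing the task. I'll make the fundamental their score, and spend the spare time on fifteen more trials of the same tone with the dial put away.

Preprocessing starts with a 0.02 Hz high-pass and an average reference. Then I need to deal with the frontal transients, about 0.5 to 2 seconds long, that accompany each rise during rating. They recur every cycle, so they could leak into the very bin I'm scoring. Calling a trial s0, I'll take a 0.5-second moving mean to make s1. I'll run s1 through a 2-second median filter, then a Gaussian with a 1-second full width at half maximum, to make s2. The cleaned trial is s0 − s1 + s2. Both blocks get this treatment.

Next I'll Fourier transform each trial and average log power over trials to get L. The bins are Δ = 1/30 Hz apart, so with f0 = 0.1 Hz each student's score is L(f0) − [L(f0 − Δ) + L(f0 + Δ)]/2, at Cz and its neighbors. The class tests those scores against zero. I'll also compute each student's phase locking, |mean(exp(iφ))| over trial phases φ, and compare the class mean with 1,000 phase randomizations.

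The script should plot both blocks at each frequency, with and without cleaning. Harmonics that need the dial get their own table. For any that persist during plain listening, I'll first try estimating them from that block. If cleaning removes them, students measure the transients separately. If the dial changes the fundamental, their score comes from the listening block.

I expect no consistent fundamental after cleaning, so the handout must allow for that answer. It will tell students that when 0.1 Hz is at chance, they should write "no reliable slow response."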